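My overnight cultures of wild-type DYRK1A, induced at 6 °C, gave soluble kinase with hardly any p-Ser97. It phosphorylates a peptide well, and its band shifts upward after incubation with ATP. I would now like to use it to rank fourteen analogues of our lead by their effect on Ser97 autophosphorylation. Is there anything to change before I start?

Keep the temperature, but change the construct to Y319E or Y319D. Wild type made this way does not gain p-Ser97 with ATP, despite its band shift and peptide activity. Ser97 seems to depend on earlier activation-loop tyrosine phosphorylation, which the cold may also suppress. An acidic residue at 319 substitutes for that step, whereas one at 321 causes aggregation.

Induce the mutant in E. coli for 24 hours at 6 °C and purify it chilled. Then incubate both proteins with and without 100 µM ATP for two hours at 37 °C. Start ranking once you see p-Ser97 rise in the mutant alone.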